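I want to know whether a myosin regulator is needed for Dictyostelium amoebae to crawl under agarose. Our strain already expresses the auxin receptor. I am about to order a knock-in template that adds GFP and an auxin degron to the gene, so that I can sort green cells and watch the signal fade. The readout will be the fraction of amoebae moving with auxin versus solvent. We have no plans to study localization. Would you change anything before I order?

An auxin-versus-solvent comparison measures only the activity that the tagged protein still had. GFP can weaken its partner, and if crawling needs high activity, your solvent control may already be so impaired that complete degradation changes nothing. Since you do not need to image the protein, leave GFP out.

1. Order a template that adds only a linker, a minimal degron and HA.
2. Enrich with a separately expressed drug marker, then clone and genotype.
3. Choose the auxin exposure from an anti-HA blot time course.
4. Run parent and tagged amoebae under agarose, with and without auxin, in at least three biological replicates. Keep the fraction moving as your readout, since those that move may have normal speed.
5. With P for untreated parent, V for tagged plus solvent and I for tagged plus auxin, calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V.

You want a cost near zero and a parent that ignores auxin. Evidence favoring small tags is limited, and even HA can do harm, so move the tag if V is low.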